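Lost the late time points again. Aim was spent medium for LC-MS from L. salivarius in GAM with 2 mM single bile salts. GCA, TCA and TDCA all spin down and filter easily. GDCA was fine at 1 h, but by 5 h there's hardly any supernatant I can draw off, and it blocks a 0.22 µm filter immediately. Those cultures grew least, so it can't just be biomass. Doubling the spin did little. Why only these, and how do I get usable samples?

Most likely the cultures are gelling. GAM with 2 mM GDCA (about 0.1%) can gradually solidify, trapping liquid and blocking filters, while GCA, TCA and TDCA generally stay fluid. Drop GDCA to 1 mM, matching the other salts if comparing them. That should stay liquid, but first tilt and pipette pilot tubes hourly, with and without cells.

The mechanism is uncertain. Gelling without cells implicates the medium. Otherwise, bile salt hydrolase may be releasing poorly soluble deoxycholic acid, or acidification may bring GDCA itself out of solution. Measure the 5 h pH and adjust sterile GAM containing 2 mM GDCA or deoxycholate to match, watching which thickens. Material that disperses in methanol or at pH 8 points to bile acid, whereas stringiness that disappears with DNase points to lysis. GDCA toxicity could explain the poor growth, but discard OD readings from thickened tubes.

If you need 2 mM, extract before spinning. Add 400 µL of cold methanol with internal standard to 100 µL of whole culture, vortex, sonicate, spin at 16,000 g for 10 minutes and dilute the supernatant. Since a gel won't pipette evenly, grow one small tube per time point and extract all of it. Treat every condition alike and check spike recovery. This measures total bile acids, including cell-associated ones.

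If you need cell-free medium and 1 mM still thickens, try 0.5 mM GDCA with 100 mM MOPS at pH 7.2. Earlier filtrates may have lost deoxycholate too, but any failed tubes saved frozen are worth extracting.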